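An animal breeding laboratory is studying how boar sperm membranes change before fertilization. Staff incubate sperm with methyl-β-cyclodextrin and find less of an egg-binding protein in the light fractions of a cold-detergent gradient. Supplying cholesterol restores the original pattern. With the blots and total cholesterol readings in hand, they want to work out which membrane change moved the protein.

Let C, P and S be cholesterol, phosphatidylcholine and sphingolipid per milligram of membrane protein. The floating share, F = buoyant signal/total signal, reflects lipid packing, so write F = f(C, P, S).

Cyclodextrin can lower all three inputs. Hence F can fall while measured C stays level. Adding cholesterol might restore packing while P and S remain low, so recovering F does not imply recovering the original composition.

Measuring C and F therefore leaves two unknowns. To obtain them, pellet detergent-free membranes from vehicle, treated, add-back and time-matched recovery samples in at least three independent experiments. Assay protein and cholesterol, extract with chloroform and methanol, and quantify P and S by mass spectrometry. For each lipid, calculate:

Fractional loss = 1 − treated/vehicle.

If only C falls, and add-back returns C and F to baseline, cholesterol loss is supported. Otherwise, the result shows cyclodextrin sensitivity reversed by cholesterol loading, pending an independent way of lowering cholesterol.

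This reasoning cannot predict which input changes. Published findings are mixed and bulk values can conceal surface losses, so test the sperm directly.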